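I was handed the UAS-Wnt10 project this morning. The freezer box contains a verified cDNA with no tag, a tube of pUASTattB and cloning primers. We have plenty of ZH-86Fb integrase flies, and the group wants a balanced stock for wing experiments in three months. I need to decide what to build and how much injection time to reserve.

The hsp70 promoter fires weakly even without Gal4, which is probably why untagged Wnt10 in this vector can kill would-be founders. I can't count on injecting more, diluting the prep or lowering the incubator temperature to save them. I'll therefore obtain a gypsy-insulated attB UAS backbone before cloning, and confirm that an insulator sits at each end of the cassette. The fix has little replication, and labs differ over the related Wg, so I'll try 250 embryos beside a harmless plasmid. If only the Wnt10 animals die as larvae or pupae, I'll redesign.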